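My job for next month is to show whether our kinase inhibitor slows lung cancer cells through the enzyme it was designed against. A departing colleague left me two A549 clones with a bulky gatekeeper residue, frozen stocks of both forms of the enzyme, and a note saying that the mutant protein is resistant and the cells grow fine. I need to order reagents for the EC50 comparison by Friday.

I should order a separate kinase substrate, a selective inhibitor of the likeliest backup kinase, and a second target inhibitor that leaves both that backup and the mutant enzyme working. Cells that "grow fine" may be offsetting a half-active mutant through the backup, and if our drug hits it, resistance could vanish or flip.

I'll measure uninhibited substrate phosphorylation per enzyme first, then run all three drugs on parent and clones. Clones sensitized to the backup inhibitor but not the sparing one would point to a confounded comparison. Support for this idea is slim, so I'd verify by restoring full activity and retesting.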